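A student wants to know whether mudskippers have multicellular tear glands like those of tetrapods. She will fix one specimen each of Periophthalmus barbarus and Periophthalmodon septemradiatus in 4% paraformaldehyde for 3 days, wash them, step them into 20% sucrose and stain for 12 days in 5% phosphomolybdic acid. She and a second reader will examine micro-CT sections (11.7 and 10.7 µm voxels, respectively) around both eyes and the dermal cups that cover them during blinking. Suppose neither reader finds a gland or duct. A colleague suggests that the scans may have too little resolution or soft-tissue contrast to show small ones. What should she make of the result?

Let's start with the size of what we are looking for. At about 11 µm per voxel, we can reasonably recognise a contrasted structure roughly 30–50 µm across. A tetrapod-like tear gland serving eyes a few millimetres wide should be a lobed mass of roughly hundreds of micrometres or more, spanning tens of voxels. We might miss a fine duct, but we would also have to miss the much larger gland feeding it.

Next we consider contrast. Phosphomolybdic acid binds protein-rich tissue and collagen, so it should show glandular tissue and its capsule. It penetrates slowly, but 12 days is substantial for small fish, and the cups and orbits are near the surface. We can check this in the existing scans: if the eye muscles, nerves and skin layers are distinct throughout the orbit, an invisible gland of that size is implausible.

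So she should take the result as good evidence that these specimens lack tetrapod-like multicellular tear glands, and probably that both species do. The colleague's concern applies to single mucous cells or tiny cell clusters, which would need histology. Those could still help wet the eye, but their presence would not overturn her conclusion.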